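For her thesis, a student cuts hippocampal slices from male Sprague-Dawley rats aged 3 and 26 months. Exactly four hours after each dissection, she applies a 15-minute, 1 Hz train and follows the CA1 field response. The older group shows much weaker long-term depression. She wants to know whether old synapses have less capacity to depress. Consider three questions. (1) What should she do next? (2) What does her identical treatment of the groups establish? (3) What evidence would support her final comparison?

(1) She should repeat the experiment with induction 5–7 hours after dissection, keeping start times comparable between ages.

(2) It establishes only a difference at four hours. Slices acquire this form of depression slowly, and old ones more slowly still, so a large gap then may nearly vanish by six hours.

(3) She needs plots of depression against time since dissection showing a plateau at both ages, because the suggested hours have not been widely verified. She should present both windows, since neither is known to reflect the intact brain better.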